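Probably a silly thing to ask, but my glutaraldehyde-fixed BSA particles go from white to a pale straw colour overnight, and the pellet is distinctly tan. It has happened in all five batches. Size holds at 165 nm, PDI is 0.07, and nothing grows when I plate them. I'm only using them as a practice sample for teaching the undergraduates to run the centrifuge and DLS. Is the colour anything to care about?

No, the colour is normal, and your particles are fine to use. Glutaraldehyde reacts with the amino groups on BSA, mainly lysines, and over several hours forms conjugated products that absorb a little blue light. That makes the suspension look straw coloured, and the pellet looks tan because the same material is packed into a small space. Tissue fixed in glutaraldehyde yellows for the same reason.

A steady 165 nm with a PDI of 0.07 makes a very good teaching sample, and the tint won't trouble a DLS instrument with the usual red laser at normal dilutions. It even helps, since beginners can see the pellet and avoid pipetting it away. Just make sure the particles have been washed free of leftover glutaraldehyde before the students handle them.

Keep the stock in the fridge rather than the freezer, and take a quick reading before each class. I'd only replace it if the size or PDI climbs, or you see clumps that won't redisperse.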